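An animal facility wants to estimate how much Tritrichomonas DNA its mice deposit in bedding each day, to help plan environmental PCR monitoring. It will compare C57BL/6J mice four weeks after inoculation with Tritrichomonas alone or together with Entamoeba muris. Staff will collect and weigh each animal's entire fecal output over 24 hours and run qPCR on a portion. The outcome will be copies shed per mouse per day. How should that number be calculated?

Start with what the number must represent. Daily shedding is the concentration of target DNA in feces multiplied by the mass of feces passed.

The choice of sample becomes a problem when fecal copies stand in for internal burden to explain ileal tuft cell transcripts. After simultaneous co-infection, cecal Tritrichomonas copies are lower while fecal copies are not, and the transcripts follow the cecum. Here, however, the outcome is the DNA that leaves the animal. Feces are the very material of interest, so the ordinary assay is the right one.

The calculation follows the DNA through each handling step.

1. Weigh the full day's collection to obtain F, in grams. Mix it well and weigh out a portion m, about 0.15 g, in the same state of moisture.

2. Suspend that portion in 1.5 mL of stool lysis buffer. Give it 30 seconds of bead-beating, five minutes at 95°C and another round of beating. Purify the DNA, recording the fraction f of lysate carried forward and the elution volume V in µL.

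3. Calibrate the 18S ribosomal DNA qPCR with purified amplicon, for which copies/µL = (ng/µL × 6.022 × 10¹⁴)/(660 × length in base pairs). Run dilutions from 10⁷ copies to one.

4. Read the copies per reaction, q, from the curve. If the reaction received v µL of undiluted eluate, the whole eluate held q × V/v copies. Multiply by the dilution factor if the template was diluted.

5. That eluate came from f × m grams of feces, so the concentration is C = (q × V)/(v × f × m) copies per gram.

6. Daily shedding is then C × F. This estimates recoverable DNA copies and should not be reported as a number of organisms.

Compare those daily totals between the groups, allowing for shared cages where relevant. Similar totals would mean similar DNA shedding, which answers the facility's question. Go ahead with the fecal collections, with no need for cecal sampling.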